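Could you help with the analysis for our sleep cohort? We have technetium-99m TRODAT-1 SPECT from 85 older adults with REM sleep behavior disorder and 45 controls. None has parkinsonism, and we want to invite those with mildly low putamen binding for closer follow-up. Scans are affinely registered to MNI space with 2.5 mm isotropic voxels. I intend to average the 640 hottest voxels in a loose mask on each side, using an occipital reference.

The most useful change is to let those 640 voxels vary with each person's registration. Because striatal volume rises only as about intracranial volume^0.4, affine fitting makes the striata of small-headed people disproportionately large. Taking 640 voxels skims off their highest uptake and could conceal the mild losses you are seeking.

1. Express each transform from native to template millimeters, and take its absolute determinant, DET. Confirm that smaller heads give higher values.
2. Average the hottest **round(640 × DET^0.6)** voxels per side, which is 783 at a typical DET of 1.4. Keep the masks comfortably larger than any count.
3. Divide by occipital uptake, subtract one, and retain the lower side.
4. Set the invitation threshold from controls treated identically, since older limits will be too high.

The geometry should carry over to your tracer and reference region, but direct evidence is thin, and the exponent may undercorrect the putamen. Regress your controls' ratios on DET before and after the change, and look for a weaker positive relationship and less spread.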